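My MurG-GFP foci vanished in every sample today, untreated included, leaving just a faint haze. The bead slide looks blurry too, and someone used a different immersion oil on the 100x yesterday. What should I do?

Clean the 100x first, because mixed immersion oils are the likeliest cause. Blurry beads put the problem in the optics, and blur alone can spread small MurG-GFP foci into a faint haze.

Blot off the oil with lens tissue, then wipe the front lens gently with fresh tissue moistened with the cleaner your facility or the manufacturer recommends, often pure isopropanol or ethanol. Use each tissue for one pass, and repeat until no film remains. Clean the bead slide too, or it will put the old oil straight back, and discard today's sample slides. Apply a fresh drop of the correct fluorescence-grade oil and image the beads with your usual settings. They should be tight points matching an earlier image.

If they are still blurry, look at the back focal plane with a Bertrand lens or with an eyepiece removed, and reapply the oil if you see a bubble. Then check that any correction collar is set for 0.17 mm, any objective iris is fully open, the objective is screwed home and no DIC prism has been left in. Make sure you are imaging through a single No. 1.5 coverslip.

Next, try the beads with another objective. If they are sharp there, the 100x may have dried residue, oil inside or a damaged front lens, so ask the facility manager to inspect it and use another high-aperture oil objective meanwhile. If they are blurry with both, check the filter cube and camera path, and try a fresh bead slide.

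Once the beads are sharp, mount fresh, untreated exponential cells and image them within a few minutes. Only if the foci are still missing would I look at the culture, starting with the inducer, if you use one, and a fresh streak from the freezer. Repeat today's experiment, since these images can't tell you anything about the treatment, and leave a note by the microscope saying which oil to use.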